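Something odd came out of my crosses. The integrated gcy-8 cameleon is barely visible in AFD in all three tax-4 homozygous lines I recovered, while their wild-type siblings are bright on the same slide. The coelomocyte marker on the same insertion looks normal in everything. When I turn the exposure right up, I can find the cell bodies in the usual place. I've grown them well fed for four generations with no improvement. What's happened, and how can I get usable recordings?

Most likely, losing tax-4 has turned down your promoter. Full gcy-8 expression depends on the TAX-2/TAX-4 channel, so AFD is present but makes little cameleon. Three dim lines with bright siblings and a normal coelomocyte marker argue strongly against general transgene silencing, and more generations won't help.

For usable recordings, I'd change promoters. Try ttx-1, or a broader sensory promoter with AFD identified by position and its brush-like ending. Avoid gcy-18 and gcy-23, which may share the same dependence. Inject at about 30 to 50 ng/µl, check brightness directly in tax-4, then cross the same array into wild type. If you want confirmation, restoring tax-4 cDNA in AFD should brighten your existing insertion.

Meanwhile, try a high-NA objective, 2x2 or 4x4 binning and 300 to 500 ms exposures, which are adequate for slow temperature ramps. Subtract local background in each channel, because small errors badly distort dim ratios. If that fails, a higher-copy gcy-8 array may give enough signal.

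You should expect tax-4 AFD to lack temperature responses, so you need to show that a flat trace isn't just a dim one. Image wild types with the excitation reduced to give similar counts, and check that their response is still detectable.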